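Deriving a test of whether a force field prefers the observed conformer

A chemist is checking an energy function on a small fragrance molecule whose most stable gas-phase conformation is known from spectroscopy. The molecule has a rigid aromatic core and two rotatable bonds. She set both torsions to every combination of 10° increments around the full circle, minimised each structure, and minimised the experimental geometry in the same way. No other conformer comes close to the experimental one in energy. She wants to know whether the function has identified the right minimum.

Start from what a minimiser does. It carries a starting structure to the bottom of the basin containing it. A basin therefore appears in the results only if some start falls within its capture region.

Suppose that region occupies a fraction p of the space. With N independent random starts, the probability of missing it is (1 − p)^N, or approximately exp(−Np). The experimental basin runs no such risk, because it is supplied as a start. Whenever Np is small for a deeper rival, the reference can win undeservedly.

This happens in protein docking, where six rigid-body coordinates and narrow funnels make p tiny. There, even very large random-start sets can flatter an energy function, and competitors should be generated by replica exchange before refinement.

Now apply the argument to this molecule. There are only two soft coordinates, and both were stepped through completely. The grid has (360/10)² = 1,296 points, and every possible conformation lies within 5° of one of them in each torsion. Ordinary torsional basins span tens of degrees, so each receives several starts. Rivals are supplied as reliably as the reference, and the usual comparison follows.

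1. Minimise all grid structures and the reference with identical settings, as she did.
2. Group the end points by their torsions, merging symmetry-equivalent conformers.
3. Identify the group matching the experimental geometry, and call its energy E(ref).
4. Calculate ΔE = E(lowest other group) − E(ref).
5. Accept the ranking if ΔE is positive and well beyond the minimisation tolerance. A clearly negative value would mean failure.

Her gap is clearly positive, so she can report that the function's lowest-energy conformer is the observed one. The conclusion applies to this molecule, and it requires no more elaborate sampling.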